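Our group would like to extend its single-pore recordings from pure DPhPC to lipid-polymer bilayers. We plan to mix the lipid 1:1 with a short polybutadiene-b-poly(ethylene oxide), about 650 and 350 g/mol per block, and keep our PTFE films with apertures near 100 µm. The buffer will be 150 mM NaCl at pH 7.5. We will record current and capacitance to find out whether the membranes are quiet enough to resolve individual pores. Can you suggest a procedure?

Pretreat the aperture with 4% v/v hexadecane in pentane and leave out silicone oil. Your blend seals well enough for single pores that way. It leaks after the lipid pretreatment of 1:1 hexadecane/silicone oil at 2% v/v in pentane, so simply transferring a successful DPhPC routine can make a usable material look useless. It remains unsettled whether silicone does the harm or the mixture delivers too little hexadecane, and the remedy is the same for both.

Begin with a film and chamber that carry no silicone residue, an inexpensive safeguard even if traces prove unimportant. Place a single drop of the hexadecane solution on the aperture and allow about two minutes for the solvent to go. Form your bilayer in the normal way, using the 1:1 w/w blend at 5 mg/mL in pentane. While it is still free of pores, look for a leak below about 0.1 nS and use capacitance to make sure you have not plugged the hole with oil.

Your pure DPhPC work can keep whichever of these pretreatments it has now. For the hybrid, make hexadecane alone the standard.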